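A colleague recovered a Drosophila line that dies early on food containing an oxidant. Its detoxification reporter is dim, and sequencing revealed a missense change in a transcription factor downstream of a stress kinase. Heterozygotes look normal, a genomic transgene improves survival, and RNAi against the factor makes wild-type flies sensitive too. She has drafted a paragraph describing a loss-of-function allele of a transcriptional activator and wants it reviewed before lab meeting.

Neither claim follows yet. Some factors repress their targets until a signal turns them into activators. A version stuck repressing can be recessive and rescuable, perhaps because normal protein outcompetes it. Flies lacking the factor also die early, since they cannot induce their defenses. All her observations fit either defect.

The most useful missing experiment is RNAi in the mutant itself, so she should begin there.

1. Knock down the factor in mutant and wild-type flies, with matched controls, and verify depletion. Score fluorescence and survival separately. If the mutant brightens, its protein was holding expression down. Survival should recover only toward that of a null.

2. Obtain two independent nulls. If knockdown restored the reporter, one route is to mutagenize the mutant, screen for bright flies and look for stop codons within the gene.

3. Calling the allele m, compare m/m, m/+, m/null, null/+ and null/null with wild type. A simple loss cannot be worse than complete absence. If both m/m and m/null are worse than null/null, the protein does something harmful.

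4. Measure several endogenous targets in nulls and wild type, with and without oxidant. Failed induction shows a positive role. Normal resting levels leave repression possible, because resting kinase activity may already relieve it.

5. Cross the null into a kinase null. Recovery of the kinase mutant's low basal expression shows repression without signaling, which together with failed induction supports a switch. The double should resemble the factor null, and weaker recovery suggests other kinase outputs. Adding back the wild-type factor should lower expression again.

For now, she should write "a recessive missense allele" and describe its phenotypes. The evidence for this error comes from one gene, so its frequency is unknown. If her allele is never worse than the null and effective knockdown does not revert it, loss of function stands.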